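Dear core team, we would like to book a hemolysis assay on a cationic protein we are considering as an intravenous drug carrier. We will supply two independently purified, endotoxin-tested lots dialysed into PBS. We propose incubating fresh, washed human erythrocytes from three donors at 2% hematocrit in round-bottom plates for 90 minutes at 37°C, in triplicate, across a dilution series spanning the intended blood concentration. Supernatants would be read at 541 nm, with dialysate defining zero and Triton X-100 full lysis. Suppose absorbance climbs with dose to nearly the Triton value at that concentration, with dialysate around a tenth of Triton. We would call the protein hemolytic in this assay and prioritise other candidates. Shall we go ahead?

A rise in supernatant absorbance indicates lysis only if it comes from released hemoglobin. Cationic proteins can agglutinate erythrocytes or form aggregates, and suspended material scatters light at 541 nm. However, clumped cells sediment readily when the plate is spun to collect supernatants, and stray carryover would be unlikely to give a dose-dependent rise towards the Triton value across three donors. The protein's own absorbance is also an unlikely explanation, since nothing suggests it carries a visible chromophore. Hemoglobin precipitation or oxidation would tend to lower the reading and so understate the damage.

Something other than the protein could also be lysing the cells. Dialysis into PBS makes an osmotic or pH mismatch unlikely, and the dialysate controls for diffusible residues. A tightly bound contaminant could escape that control, but agreement between two independently purified lots would argue against a batch accident. A baseline at a tenth of Triton is somewhat high if it all reflects spontaneous lysis, although it also includes plate and buffer absorbance. Either way, it leaves ample range to recognise nearly complete lysis.

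The more substantial question is relevance to blood. Washed cells lack the albumin and lipoproteins that can bind a cationic protein, and 2% hematocrit gives roughly twenty times more protein per cell than whole blood at the same concentration. The assay may therefore overstate hemolysis in circulation. That would matter for a claim about toxicity in patients, but the proposed conclusion is confined to this assay and serves only to rank candidates. Nearly complete lysis at the intended concentration is a reasonable basis for that decision, especially as local concentrations will be higher during injection.

Go ahead as planned. If the result is as described, it is very likely that the protein is hemolytic under these conditions, and the risk is sufficient to justify prioritising other candidates.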